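If you attach a bead to a rotating molecular motor, you expect it to draw a circle. So you keep the circles and throw out the blobs. But many blobs are real rotors, and your chosen few can be unrepresentatively slow. By insisting on the classic appearance, you have lost part of the population.

Now take a job in bacteriology.

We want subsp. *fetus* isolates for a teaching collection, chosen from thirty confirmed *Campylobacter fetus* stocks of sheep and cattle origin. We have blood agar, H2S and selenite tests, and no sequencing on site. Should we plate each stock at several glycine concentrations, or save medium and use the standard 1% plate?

Notice that the cheaper route trusts every strain to behave classically, so the unconventional ones get misfiled. Subsp. *venerealis* is our rotor, failure to grow is its circle, and a tolerant strain is our blob. This time, though, the reject pile is what we keep. Biovar intermedius could enter the collection as *fetus*, with matching H2S and selenite reactions, and mislead students for years.

So use several concentrations. It happens that *venerealis* can tolerate up to 1.1% glycine, which means you must see growth above 1.1% before writing *fetus* on a vial. Try 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, in duplicate, for three days microaerobically at 36–37°C. That series hasn't been validated, so run genetically typed controls, including intermedius. Choose stocks that clear the cutoff and are positive in both other tests, and label them presumptive.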